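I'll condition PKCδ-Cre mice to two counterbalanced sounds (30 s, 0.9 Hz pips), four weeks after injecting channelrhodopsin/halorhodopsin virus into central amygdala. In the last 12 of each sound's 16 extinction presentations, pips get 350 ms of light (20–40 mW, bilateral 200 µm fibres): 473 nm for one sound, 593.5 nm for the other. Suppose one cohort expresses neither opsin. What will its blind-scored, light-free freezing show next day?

The power stands out, because 20–40 mW through a 200 µm fibre can warm tissue if left on. Here, 350 ms pulses at 0.9 Hz give a duty cycle of about 32%, so the average is 6–13 mW for 30 s at a time. That suggests warming of very roughly a degree or two near the tip, fading between presentations. It could nudge firing, but to separate the sounds it would have to alter lasting extinction memory more at one wavelength than the other. Both get identical pulse timing, so much of any effect is shared.

Leaked light could also be seen, blue more readily than yellow. However, it never accompanies shock, each sound starts extinction without it, and the sound remains the cue that predicted danger. Shielding the ferrules makes this smaller still.

The opsin-free mice should therefore freeze about equally to the two sounds next day, showing ordinary extinction retention: less freezing than at the start of extinction, probably with some spontaneous recovery from its end.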